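Vehicle controls exist to separate a drug's benefit from everything else in the syringe. Yet some solvents restrain bacteria and calm inflammation in infected mice. With the controls already partly treated, the drug has less room to show what it can do.

Or consider measuring how bacteria capture harmless virus particles. Blank particles, missing the protein being recognised, can stick anyway, probably through sugar binding, and subtracting them takes away too much. Each comparator supplies some of the result expected from the real thing.

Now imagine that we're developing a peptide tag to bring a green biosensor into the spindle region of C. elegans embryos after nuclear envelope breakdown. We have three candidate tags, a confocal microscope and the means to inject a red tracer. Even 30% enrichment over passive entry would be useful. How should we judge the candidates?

We need something to represent undirected cargo, and if it finds the destination unaided, successful delivery will look ordinary. Our tags are the drug, and our tracer is the solvent or the blank. A tracer enriched by 30% would make a useful tag score exactly one, and we'd throw it away.

So pass over size-matched dextran. Large or small, it accumulates in that region, whereas polyethylene glycol, PEG, does not. No analogy predicts this; it's an unexplained observation with modest support. Begin with nonreactive rhodamine-PEG, around 20–40 kDa, and image at least three hours after gonad injection. Confirm that it plateaus near cytoplasmic intensity, as free GFP should in separate embryos, and then score each tag against that plateau.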